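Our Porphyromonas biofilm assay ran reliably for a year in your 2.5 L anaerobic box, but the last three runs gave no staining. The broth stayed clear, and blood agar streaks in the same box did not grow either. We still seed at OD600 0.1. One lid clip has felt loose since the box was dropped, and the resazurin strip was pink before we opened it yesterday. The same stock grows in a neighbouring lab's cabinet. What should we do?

Your box is almost certainly leaking at the loose clip, so replace the lid or the whole box. The pink strip shows that oxygen was present, and growth in your neighbours' cabinet shows that the stock is viable. A new clip may be enough, but first check the rim and lid for hairline cracks and make sure the gasket is clean, intact and properly seated.

Before committing another assay, run the repaired or new box with a fresh sachet rated for 2.5 L, a new indicator and a blood agar streak. Close it within a minute of opening the sachet. The strip should turn white within a few hours and stay white, with colonies appearing in three to five days. Put a matching plate and an inoculated tube of your broth in the neighbours' cabinet to check your media at the same time.

If the strip stays pink in a sound box, the next suspect is expired or damaged sachets, so try another lot. If your system uses a palladium catalyst, regenerate or replace that too. If the strip turns white but your cultures fail in both places, make fresh media with fresh haemin and menadione.

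Restart from frozen stock or a healthy plate from the cabinet, since anything kept in the leaking box is probably dead. Reduce the broth overnight and keep seeding at OD600 0.1. Borrow cabinet space until the box passes, and in future place the strip where you can read it through the wall, so that you catch a leak on the first day.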